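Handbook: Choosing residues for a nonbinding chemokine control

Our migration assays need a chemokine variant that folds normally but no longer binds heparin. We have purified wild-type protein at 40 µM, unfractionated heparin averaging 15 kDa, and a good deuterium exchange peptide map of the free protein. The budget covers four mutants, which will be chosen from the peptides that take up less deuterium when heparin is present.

The customary approach is to saturate the protein and mutate whatever is protected. However, long heparin chains collect several proteins and may aggregate them. Even equimolar heparin can protect everything and erase peptides, so you could mutate the wrong residues.

1. Begin with five proteins per chain to keep protection local. Heparin in mg/mL equals protein µM × chain kDa / (1000 × ratio), here 0.12. Include 2:1 (0.30 mg/mL) and heparin-free samples.
2. Verify binding by size exclusion in labeling buffer, because salt weakens it.
3. Label for 30 seconds or less, since protection may fade later.
4. Compare coverage, envelopes and uptake. Keep the least heparin giving reproducible, local protection with good coverage. Reduce it if protection is global, and raise it gradually if nothing changes.
5. Choose basic residues in positive patches that respond first and strengthen at 2:1. Regions appearing only with more heparin may be indirect.
6. Test each mutant's folding and binding, because protection does not prove contact.

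The ratio rests on thin evidence and labs report mixed results, so repeat step 4 before ordering constructs.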